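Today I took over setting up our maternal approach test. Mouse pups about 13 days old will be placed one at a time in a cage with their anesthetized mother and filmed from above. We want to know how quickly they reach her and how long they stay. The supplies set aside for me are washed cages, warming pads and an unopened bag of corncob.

I also need soiled bedding from each litter's home cage. The mother's scent alone may not get pups moving, and on a wholly clean floor most may freeze, which I could mistake for weak attachment. I'll mix 30 cc of their own soiled bedding with 100 cc of clean corncob, spread it evenly so the whole floor smells familiar, and replace the mixture for every pup. The evidence for this recipe is limited, so I'll first check that most untreated pups walk off and reach her.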